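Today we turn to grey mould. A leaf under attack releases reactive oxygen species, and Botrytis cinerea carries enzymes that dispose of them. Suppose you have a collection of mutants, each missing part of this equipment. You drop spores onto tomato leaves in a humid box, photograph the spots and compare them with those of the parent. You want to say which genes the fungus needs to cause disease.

Your box can tell you surprisingly little, because detached tomato leaves can mask most of a detoxification defect. Take AP1. You might write it off as dispensable, yet its loss reduces virulence on most of the hosts I am about to name, Arabidopsis being the exception.

So infect intact bean, Nicotiana benthamiana and Arabidopsis plants together with your tomato leaves. Use ungerminated spores, since germlings tolerate oxidants better. Count how often lesions form, and express their size relative to the parent on that host in that run. Then include a strain × host interaction in your model, allowing for run and plant. Where it is supported, give one answer per host.

Next, ask whether the plant's burst is responsible. Compare normal Arabidopsis with a line defective in RBOHD activation. Even the parent gains a little there, so divide the mutant-to-parent ratio on defective plants by that on normal plants. You are looking for a confidence interval above one.

Treat the host ranking as provisional. Species and detachment are entangled until you compare cut and uncut leaves of one species.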